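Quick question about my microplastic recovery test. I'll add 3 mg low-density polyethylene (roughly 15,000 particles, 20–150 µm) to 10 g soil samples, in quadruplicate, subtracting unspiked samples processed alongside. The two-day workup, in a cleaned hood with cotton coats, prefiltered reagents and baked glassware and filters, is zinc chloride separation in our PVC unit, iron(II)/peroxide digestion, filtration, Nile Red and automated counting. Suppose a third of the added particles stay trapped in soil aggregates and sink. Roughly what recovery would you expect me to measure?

Losing a third leaves about 10,000 particles, so the question is whether any step adds or removes thousands more. Soil can abrade your PVC unit, and those fragments can float in dense zinc chloride and take up Nile Red. However, your unspiked soils experience the same abrasion, air and reagents, so that background subtracts out, along with stained organic residue. Shifting recovery by ten points would take about 1,500 extra particles in the spiked samples alone, which is implausible with your precautions.

The workup should also be gentle on the spike. Polyethylene, at about 0.92 g/mL, floats readily and resists zinc chloride. It tolerates iron/peroxide digestion if you keep the reaction from overheating, and it stains well with Nile Red. Baking happens before the glassware and filters meet the plastic. Some particles will cling to walls, and some small or touching ones will be undercounted, but with thorough rinsing and an uncrowded filter I would put that at roughly several percent.

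Expect about 67% recovery, or roughly 10,000 particles after subtraction, with ordinary handling losses probably nudging it into the low to mid 60s.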